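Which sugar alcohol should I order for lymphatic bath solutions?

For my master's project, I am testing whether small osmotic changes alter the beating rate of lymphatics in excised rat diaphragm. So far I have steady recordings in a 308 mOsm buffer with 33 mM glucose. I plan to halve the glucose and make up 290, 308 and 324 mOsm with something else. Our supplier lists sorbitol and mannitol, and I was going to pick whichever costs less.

Accepted answer: Buy mannitol. Sorbitol would slow even your control by around 20%, and its inhibition grows with dose, masquerading as an osmotic response.

Steady beating can still be suppressed beating, so test your 33 mM glucose against roughly 5 mM beforehand. If it inhibits, lower it and revalidate the recipe. Otherwise, equilibrate in your present buffer and add 1, 16.5 or 33 mM mannitol to the half-glucose version. Check that the 308 mOsm mixture keeps pace with your original. Stop about 20 minutes after mannitol first touches the tissue, since later readings become unreliable.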